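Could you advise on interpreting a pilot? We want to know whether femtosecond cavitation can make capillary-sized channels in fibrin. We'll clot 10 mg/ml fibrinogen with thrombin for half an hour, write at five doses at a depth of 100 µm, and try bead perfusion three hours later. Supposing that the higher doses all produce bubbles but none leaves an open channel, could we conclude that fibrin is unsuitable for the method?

Your design varies the dose but tests the material at just one moment, shortly after it solidifies. A gel's ability to retain a cavity can develop later than its ability to stop flowing. Until then, a space opened by gas may simply close again, probably because the network needs more crosslinks to hold it.

All five doses would share the same half-hour-old clot. If its youth were the limitation, they would fail together, and you could abandon a usable material. You could conclude only that those settings leave no channels in fibrin of that age.

In 4 mg/ml rat-tail collagen, being set and being ready for cavitation are different things: channels written straight after gelation close with the bubbles, while gel aged about 24 hours holds perfusable lumens near 8 µm. That evidence is qualitative, and fibrin assembles differently, so for your clots this is a suspicion to test.

Stagger the casting to have hydrated clots aged half an hour, 6 hours, 24 hours and 48 hours on the same day. Write the same dose series in each, wait until no gas remains, then image the cross-sections and perfuse 0.5 µm beads. If age is the obstacle, older clots should pass beads where young ones don't, and you should use the earliest age that does so reliably. Reserve any verdict against this formulation until the older clots have failed too.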